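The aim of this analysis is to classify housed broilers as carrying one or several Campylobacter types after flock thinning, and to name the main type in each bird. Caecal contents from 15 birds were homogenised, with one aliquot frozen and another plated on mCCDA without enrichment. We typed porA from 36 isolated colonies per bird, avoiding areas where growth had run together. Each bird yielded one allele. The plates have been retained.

The merged growth was never sampled. Isolated colonies can omit abundant types present on the same plate, so 36 matches establish neither single-type carriage nor dominance, even among culturable cells. Spreading growth is a possible but unproven explanation, and the evidence comes from few flocks on one medium.

Classification will instead rest on deep porA sequencing of bead-beaten frozen aliquots, paired with sweeps of entire plates. Extracts will be diluted tenfold initially and amplified in triplicate with a proofreading polymerase, alongside blanks and a defined mixture. Exact variants may differ in length. Chimeras, sequences containing stop codons and variants with at most ten total reads will be excluded, and libraries will be subsampled equally after rarefaction curves flatten.

Direct reads will rank the types, subject to PCR bias, while sweeps will indicate culturability. Rare variants alone will not establish mixed carriage. Paired proportions will be compared by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). For each unpicked type at frequency p, a tiny value of (1 − p)^36 will flag systematic disagreement with the picks.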